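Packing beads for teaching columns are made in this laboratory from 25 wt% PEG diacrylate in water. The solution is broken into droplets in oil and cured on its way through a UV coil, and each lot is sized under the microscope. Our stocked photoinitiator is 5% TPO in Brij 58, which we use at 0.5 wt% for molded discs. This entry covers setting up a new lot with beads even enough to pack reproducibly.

1. Set the powder loading afresh, because this choice matters most. The disc recipe brings nearly 0.5 wt% surfactant, which lowers interfacial tension and can replace orderly dripping with an irregular jet. Molded discs cannot expose that fault.

2. Test successive tenfold reductions by photorheology and select the lowest that always gels. Without a rheometer, try 0.001 wt%. Such amounts are hard to weigh, so use 10 mg of a 0.1 wt% stock per gram of mixture.

3. Maintain 25 wt% PEG diacrylate, since dilute solutions gel more slowly and may need more initiator.

4. Allow about 20 minutes of illumination, and never less than ten film gel times, so that the small dose can finish curing. Multiply time by total flow to size the coil: 2.4 mL/h needs 0.8 mL.

5. Measure roughly 100 beads in oil, seeking a coefficient of variation under 10%, and assess conversion by FTIR. These starting values are borrowed from a different monomer and need confirming.

6. Answer small, uneven beads with less powder or slower flow, and debris with longer exposure. Raise the powder only if longer exposure fails or is impractical, because every addition brings surfactant.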